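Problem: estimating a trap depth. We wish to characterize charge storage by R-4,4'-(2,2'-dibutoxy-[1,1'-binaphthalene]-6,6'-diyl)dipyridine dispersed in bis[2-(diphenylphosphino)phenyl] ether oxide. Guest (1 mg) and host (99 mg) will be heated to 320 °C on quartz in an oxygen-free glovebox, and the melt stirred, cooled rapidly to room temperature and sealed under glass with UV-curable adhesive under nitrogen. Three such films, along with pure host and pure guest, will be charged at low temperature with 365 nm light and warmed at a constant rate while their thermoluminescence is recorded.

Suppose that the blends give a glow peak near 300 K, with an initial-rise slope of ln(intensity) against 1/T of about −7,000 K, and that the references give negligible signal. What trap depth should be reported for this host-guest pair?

On the low-temperature edge of the peak, the trapped population is nearly constant and intensity follows exp(−E/kT). Your slope therefore gives 7,000 K × 8.617 × 10⁻⁵ eV/K, or 0.60 eV. With a peak at 300 K and an assumed ramp of 0.1 K/s, that implies a frequency factor of roughly 10⁸ s⁻¹, which is reasonable. What remains is whether the preparation changes the material being measured.

The melt is the harshest step, and decomposition products could act as traps. However, DPEPO is a robust aryl phosphine oxide, oxygen is excluded, and the guest's most vulnerable groups, its butyl ethers, should largely survive a brief melt. To change the answer, a product would have to dominate trapping in all three blends while giving no glow in either reference. Traces can matter in trapping, so this isn't impossible, but nothing here points to it. NMR or HPLC of a redissolved film would check for appreciable damage.

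The same heat could partly racemise the binaphthyl, since rotation about its axis can become significant at 320 °C. However, R and S have identical energy levels in an achiral host, and guest-guest contacts are scarce at 1 wt%. Even complete racemisation should leave the depth essentially unchanged, although you would need chiral HPLC before calling the film enantiopure.

Curing the adhesive also exposes the film to UV and may precharge it. Traps that peak near 300 K empty readily at room temperature, and any residual filling mainly changes the intensity rather than the initial slope. Glow from the adhesive or quartz itself would also appear in identically sealed references.

I would report a trap depth of about 0.60 eV, described as the effective initial-rise activation energy of the melt-cast 1 wt% blend. Include the heating rate and fitting range, using roughly the first 10–15% of peak intensity, since a glass usually has a spread of depths and this method favours the shallower ones.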